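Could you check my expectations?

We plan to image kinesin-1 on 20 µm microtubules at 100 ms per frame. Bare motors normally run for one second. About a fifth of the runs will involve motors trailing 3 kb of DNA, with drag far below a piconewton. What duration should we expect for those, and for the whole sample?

Reply: You are predicting a decorated protein's behaviour from the plain one, but attachments can change interactions in ways that a force estimate misses. In yeast, a detection tag reportedly turns a mutation that eases mitotic defects into one that worsens them, by an unknown mechanism.

Your attachment diffuses slowly, probably giving detached motors time to rebind unnoticed. Predicting one second would therefore aim too low.

Expect DNA-bearing runs to last roughly 35–50% longer despite the tiny drag, treating that as a planning figure. The pooled mean would be only about 1.1 seconds, hiding the effect. Put a second colour on the DNA, fit colocalised and cargo-free runs separately with an identical cutoff, and bootstrap the ratio of their means.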